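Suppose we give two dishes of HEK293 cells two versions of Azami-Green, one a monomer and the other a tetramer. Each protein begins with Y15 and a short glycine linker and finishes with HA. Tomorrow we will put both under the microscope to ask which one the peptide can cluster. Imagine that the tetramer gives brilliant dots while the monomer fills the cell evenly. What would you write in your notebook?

Many of you would write that only the tetramer assembled. Yet both cluster. The cargo's own oligomerization decides whether you can see the result. Even centrifugation could fool you, since about two-thirds of the tagged monomer stays soluble.

So excite with polarized light and collect parallel and perpendicular emission. Take away the background of untransfected cells in each channel. Now work out the anisotropy, r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G balances the detectors. When fluorophores sit close together, energy hops between them and r falls. Compare against untagged monomer and a tag broken by a central proline. A lower r in that featureless cell reveals clusters too small to resolve.

Notice also where we put the tag. Leave Y15 at the very end of superfolder GFP and assembly is weak, so lead with it by default, or follow it with HA.

To see a monomer in granules, supply a tagged tetramer as a scaffold. To decide whether it clusters, write its anisotropy beside its picture.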